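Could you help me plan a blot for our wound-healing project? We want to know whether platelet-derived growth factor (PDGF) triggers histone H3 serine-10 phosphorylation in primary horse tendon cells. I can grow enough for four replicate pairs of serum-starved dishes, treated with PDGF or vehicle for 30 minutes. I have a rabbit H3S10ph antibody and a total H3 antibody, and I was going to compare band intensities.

Build the experiment around two phospho-antibodies, yours and one against H3K9me2S10ph, such as Millipore 05-1354. The second sees serine-10 phosphate beside dimethylated lysine 9, but not the phosphate alone.

In starved human IMR90 fibroblasts, that doubly modified form accounts for the detectable rise after 30 minutes of EGF, and at least one conventional antibody cannot bind it. It also increases in human RPE1 cells given PDGF. Its dominance isn't established beyond starved IMR90, and labs differ in what they find, so your tendon cells need their own check.

First, confirm what each antibody recognizes by spotting unmodified, K9me2, S10ph and K9me2S10ph tail peptides onto nitrocellulose, at 0.5 and 1 µg each. Next, verify that treated and control cultures have matching cell cycle profiles, because mitotic signal can overwhelm the response. Then blot all eight lysates with both antibodies, expressing each mark relative to total H3 and its own vehicle mean.

Should only the dual mark increase, your rabbit antibody is missing the response. Make the paired blots your standard readout for this project.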